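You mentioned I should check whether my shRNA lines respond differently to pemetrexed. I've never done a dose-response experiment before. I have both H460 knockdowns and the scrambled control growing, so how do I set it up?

Run all three lines side by side in 96-well plates, with nine pemetrexed concentrations and a viability readout after 96 hours.

1. Seed about 1,000 cells per well in 100 µL, without selection antibiotic. Allow triplicate wells per dose, vehicle controls and medium-only blanks, and fill the outer wells with PBS. If the hairpins are inducible, induce all lines three days beforehand and maintain induction.
2. The next day, prepare threefold dilutions in medium, starting at 20 µM. Pemetrexed disodium dissolves in water, so freeze aliquots of a 10 mM stock.
3. Add 100 µL per well, giving final concentrations from 10 µM to about 1.5 nM. Read a spare untreated plate now to record starting cell numbers.
4. After 96 hours, read with CellTiter-Glo, or fix and stain with SRB or crystal violet, which are cheaper and work well with H460.
5. Subtract blanks, normalize each line to its own vehicle wells, and fit a four-parameter logistic curve. Expect an IC50 in the tens to hundreds of nanomolar.
6. Repeat on three separate days and compare log IC50s, matched by experiment. Confirm knockdown in cells from the same passages.

Treat the first run as a pilot, including untreated wells seeded at 500, 1,000 and 2,000 cells. H460 grows quickly, so choose the highest density that stays below about 80% confluence. You can then switch to twofold dilutions around the IC50.

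Use the same medium and serum lot throughout, because folate, thymidine and hypoxanthine all blunt pemetrexed. If even the scrambled cells barely respond, try dialyzed serum.

A convincing result is both hairpins shifting the curve in the same direction. Slower growth alone can look like resistance, so if the knockdowns lag, use your starting plate to calculate growth-rate-corrected (GR) values. For a small shift or none, follow up with a 10 to 14 day colony assay, since pemetrexed kills slowly and a difference in survival might not show by 96 hours.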